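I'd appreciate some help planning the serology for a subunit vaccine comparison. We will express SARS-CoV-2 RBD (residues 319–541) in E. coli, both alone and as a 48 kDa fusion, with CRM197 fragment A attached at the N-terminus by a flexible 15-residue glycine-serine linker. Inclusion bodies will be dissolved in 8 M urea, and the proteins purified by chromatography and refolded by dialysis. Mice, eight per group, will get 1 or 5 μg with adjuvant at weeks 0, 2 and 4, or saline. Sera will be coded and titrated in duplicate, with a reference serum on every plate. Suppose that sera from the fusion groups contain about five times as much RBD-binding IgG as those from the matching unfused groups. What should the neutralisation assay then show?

Neutralisation will follow binding if the extra IgG recognises native RBD, so it is worth asking whether the carrier could distort the domain or cover its receptor-binding surface. To cancel a fivefold gain, it would have to cut the neutralising share of the response by about 80%. That seems unlikely. RBD folds as an independent domain, its termini lie away from the ACE2-binding surface, and 15 flexible residues give the carrier room to move.

Refolding is the other consideration. Bacterial RBD lacks glycans and can mispair its disulfides, eliciting antibodies that bind denatured antigen without neutralising. Both immunogens face this problem, though, so the fusion would have to refold much worse to erase its advantage. Nothing here suggests that, and coating your ELISA with mammalian-expressed RBD will keep the binding titres relevant to the native protein.

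You should therefore expect higher neutralising titres in the fusion groups than in the dose-matched unfused groups, consistent with added T-cell help from the carrier. A severalfold rise is likeliest, although it needn't be exactly fivefold, and saline sera should remain at background. Titrate heat-inactivated sera from about two weeks after the last dose, starting near 1:20, and compare geometric mean 50% neutralisation titres.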